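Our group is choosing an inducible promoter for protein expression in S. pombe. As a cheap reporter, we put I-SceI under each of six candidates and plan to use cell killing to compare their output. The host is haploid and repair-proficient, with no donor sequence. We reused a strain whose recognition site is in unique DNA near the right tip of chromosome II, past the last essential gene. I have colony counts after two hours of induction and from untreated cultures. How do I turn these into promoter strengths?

Your reporter needs cutting to cause death, and at that position it may not. The fragment beyond the site is dispensable. Once it is lost, degradation can move inward by around 20 kb to a repeat, which recombines with a copy near another telomere and restores an end. This can rescue nearly every cell and removes the site for good, so your strongest promoter could look silent.

1. Search from the site inward to the first essential gene for repeats shared with chromosome ends. The absence of repeats immediately beside the site is not enough.

2. Express active and inactive I-SceI from a promoter you trust. Measure cutting over the first hours by Southern blot, or by quantitative PCR across the site relative to an uncut locus, and plate in parallel. Efficient cutting with normal plating means your existing counts cannot rank promoters. Evidence for this rescue covers very few locations, so check your own strain.

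3. Move the site to an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. This is the change that matters most. Repeat the pilot to confirm killing.

4. For each promoter, divide induced by uninduced colony-forming units, then divide by the same ratio in a no-site strain. Lower values indicate more nuclease activity, giving a ranking of output that need not be proportional to protein level.

5. If you must keep the present site, insert a marker distal to it. Induce without selecting for the marker, recover on noninducing medium, and replica-plate. Rank by marker loss above the uninduced background, confirm by PCR to exclude silencing, and validate against direct cutting measurements.

6. If strong promoters tie, shorten or weaken induction. An efficient enzyme can cut most sites well within your two hours.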